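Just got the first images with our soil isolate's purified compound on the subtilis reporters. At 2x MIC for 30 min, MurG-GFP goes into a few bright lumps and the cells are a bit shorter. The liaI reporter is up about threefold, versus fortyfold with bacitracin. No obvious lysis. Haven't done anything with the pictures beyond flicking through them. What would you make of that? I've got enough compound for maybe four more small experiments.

My first guess is that the compound acts on the membrane, with MurG moving as a consequence. Depolarisation or altered lipid packing can cluster MurG without lysis, though lipid II binders make lumps too. The weak liaI response argues against a bacitracin-like mechanism, but doesn't exclude a wall target, since some wall inhibitors barely induce it and 2x MIC may suppress reporter expression. Shorter cells could simply reflect slowed growth.

Before spending any compound, measure cell length, foci per cell and total fluorescence in 100 or more cells per condition, against solvent controls. Check whether MurG has left the septa and whether any cells bulge. Look between the lumps too: the normal small foci tend to persist with valinomycin (depolarisation) and vanish with vancomycin (lipid II binding), while nisin (binding plus pores) also sends MurG into the cytosol. Treat a match as a hint, since other compounds may differ and small foci dwindle with prolonged depolarisation.

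I'd use the first experiment for a DiSC3(5) time course at 0.5, 1 and 2x MIC, with gramicidin as the positive control and a cell-free check for dye interference. Use the second to image MurG at 5, 10 and 30 minutes beside those three reference drugs (valinomycin needs 300 mM KCl), with Nile red on a parallel sample and propidium iodide on another. Rapid depolarisation with lipid patches supports membrane action, and propidium iodide entry indicates larger lesions.

If the membrane is affected, spend the third on Laurdan to measure fluidity. If it looks intact, test for accumulation of the wall precursor UDP-MurNAc-pentapeptide, with vancomycin as the control, or try a liaI dose series if you lack LC-MS access.

Keep the fourth for repeating the decisive result, and rehearse everything with control antibiotics in 100 µL volumes first.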